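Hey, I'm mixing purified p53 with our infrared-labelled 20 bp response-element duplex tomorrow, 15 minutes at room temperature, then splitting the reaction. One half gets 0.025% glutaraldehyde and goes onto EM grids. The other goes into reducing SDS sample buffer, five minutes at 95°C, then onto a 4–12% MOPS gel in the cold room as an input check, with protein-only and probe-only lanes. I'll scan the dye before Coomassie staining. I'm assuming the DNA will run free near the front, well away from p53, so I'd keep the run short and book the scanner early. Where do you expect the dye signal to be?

The dye will travel with the DNA, so the issue is whether anything could keep that DNA attached to p53 during electrophoresis. Glutaraldehyde could produce crosslinked material, but it is added only to the grid half after the split. The gel half contains an ordinary noncovalent complex, and p53 does not form a covalent intermediate with DNA as a topoisomerase does.

Some tight complexes tolerate SDS when left unheated. Five minutes at 95°C in reducing sample buffer, however, should thoroughly unfold the p53 DNA-binding domain, which has only modest thermal stability. Running the gel in the cold will not plausibly restore binding once the protein is coated with detergent. Infrared dyes can stick to proteins through hydrophobic contacts, but SDS should suppress that as well.

A 20 bp duplex has a mass of about 12 to 13 kDa before the label is counted, and it is strongly negatively charged. Heating may separate its strands, and some may reanneal, so a doublet or broad band is possible. Either form should move quickly through a 4 to 12% gel in MOPS, which resolves very small species poorly. The probe-only lane will show where they land. Full-length p53 should run far behind, near the 50 kDa marker.

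The dye signal is therefore very likely to lie at or near the front, matching the probe-only lane, with essentially none at the p53 band later revealed by Coomassie. That pattern confirms that both inputs were present, without testing whether they were bound. A short run that keeps the front on the gel and an early scanner booking are both appropriate.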